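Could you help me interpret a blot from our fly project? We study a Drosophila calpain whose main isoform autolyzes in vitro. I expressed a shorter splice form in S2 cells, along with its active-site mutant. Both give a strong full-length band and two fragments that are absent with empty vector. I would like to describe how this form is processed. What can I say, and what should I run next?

You can say that it is cleaved, but you cannot yet call that autolysis. The mutation removes only the calpain's own cutting, and this splice form in S2 cells need not behave like the main isoform in vitro.

Repeat with matched harvests, lysing parallel samples directly in denaturing buffer to exclude extraction damage. Divide each lane's fragment signal by its fragment plus full-length signal. If the mutant matches the wild type, other fly proteases are the likely cause. If it is partly lower, both routes probably contribute. Assay substrate cleavage too, since similar lanes do not imply similar activity.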